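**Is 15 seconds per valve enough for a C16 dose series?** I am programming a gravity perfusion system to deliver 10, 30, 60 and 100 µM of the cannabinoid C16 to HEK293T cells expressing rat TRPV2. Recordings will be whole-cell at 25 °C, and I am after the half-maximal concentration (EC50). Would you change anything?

**Best answer:** Change both the timing and the temperature. In your system, C16 currents are small without prior heating, and the much larger currents after heating still rise for minutes at 25 °C. Fifteen seconds will underestimate them.

Using a fresh coverslip for each cell, hold at −70 mV without agonist and ramp once from 25 to about 60 °C at 5 °C/s. Then keep the solution at 42 °C, take a baseline, and switch valves only when the current flattens. Follow it with voltage ramps, and heat your vehicle and untransfected controls identically. Fit baseline-subtracted currents to the Hill equation separately at −100 and +100 mV. Report an apparent EC50 for primed channels at 42 °C, or call it unresolved if the curve remains steep at 100 µM.

**Comment:** Why is it so slow? Would your advice change if it were just the compound arriving slowly?

**Reply:** Warmth probably accelerates the response, but whether it acts on channel opening or on delivery remains open. The combination makes the estimate possible in your system either way, so prime once and record at 42 °C.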